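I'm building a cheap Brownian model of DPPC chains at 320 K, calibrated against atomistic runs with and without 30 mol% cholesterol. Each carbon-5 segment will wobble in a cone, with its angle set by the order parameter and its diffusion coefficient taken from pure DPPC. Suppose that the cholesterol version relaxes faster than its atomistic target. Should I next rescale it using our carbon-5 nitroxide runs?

Both versions would borrow a timescale, first from another mixture and then from another molecule. An additive can change how far something moves and how quickly it diffuses, and it needn't change either equally in a labelled copy. Borrowing hides those differences.

Your narrower cone, explored at the old rate, must relax sooner. Rescaling by the nitroxide would probably overshoot and make the model sluggish. In simulated fluid DPPC, cholesterol can strongly order the upper chain while leaving its effective correlation time almost unchanged, although a label there slows about twofold. The reason is unknown, and other labs' results are mixed, so check your own target.

Take the cross product of the two C–H bonds at sn-2 carbon 5, normalise it, and compute its P2 autocorrelation in each mixture. Fit two exponentials above a plateau, making sure that the curve gets there. The plateau gives the squared order parameter, and the weighted mean of the decay times gives the effective time. Set the cone angle from the first, then adjust the diffusion coefficient separately for each mixture to reproduce the second.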